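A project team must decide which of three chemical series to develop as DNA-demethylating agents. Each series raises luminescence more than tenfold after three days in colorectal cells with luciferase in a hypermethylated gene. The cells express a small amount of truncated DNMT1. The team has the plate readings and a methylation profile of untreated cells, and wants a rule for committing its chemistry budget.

Write the signal schematically as S = (1 − m)U + mR, where m is the fraction of methylated promoters, and U and R are the outputs of unmethylated and methylated ones. Inferring demethylation from S assumes that R stays negligible.

With scarce, truncated DNMT1, that assumption can fail, probably through poor repressor recruitment. EZH2, EED or class I HDAC inhibition can raise S roughly tenfold or more at constant m. Brightness therefore cannot determine m.

Evidence for this comes from one cell background, so measure directly. Bisulfite-sequence treated and vehicle promoters, and fund only series that lower m.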